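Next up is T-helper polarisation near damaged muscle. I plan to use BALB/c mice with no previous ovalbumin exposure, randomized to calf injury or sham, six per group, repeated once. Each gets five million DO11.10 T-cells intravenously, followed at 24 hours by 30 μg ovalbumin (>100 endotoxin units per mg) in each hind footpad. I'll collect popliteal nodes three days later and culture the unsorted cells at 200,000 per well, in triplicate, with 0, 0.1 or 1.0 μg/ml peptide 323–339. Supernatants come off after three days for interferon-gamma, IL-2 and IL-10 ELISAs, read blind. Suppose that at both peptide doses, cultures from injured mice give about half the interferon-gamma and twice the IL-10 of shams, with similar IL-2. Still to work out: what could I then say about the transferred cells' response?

Let's ask who in the well makes the cytokines. Each footpad receives more than 3 endotoxin units, so host cells could be activated. But secretion independent of the T-cells would also appear in our zero-peptide wells. Host T-cells recognising this peptide start at roughly tens to hundreds per mouse, against five million transferred cells, and three days won't close that gap. We can therefore attribute peptide-dependent output overwhelmingly to DO11.10 recognition, although host cells could add some IL-10 in response to those T-cells.

Could we simply have plated fewer DO11.10 cells from injured mice? Halving their frequency might halve interferon-gamma, but should pull IL-2 and peptide-dependent IL-10 down too. We have steady IL-2 and doubled IL-10 at both doses, so numbers alone fit poorly.

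Provided the differences remain above the zero-peptide background, we can say that injury shifts the response driven by the transferred cells away from Th1, towards less interferon-gamma and more IL-10, without general unresponsiveness. We haven't shown that they became Th2 or regulatory cells, or that they make all the IL-10 themselves. Intracellular staining with KJ1-26 gating would address that last point.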